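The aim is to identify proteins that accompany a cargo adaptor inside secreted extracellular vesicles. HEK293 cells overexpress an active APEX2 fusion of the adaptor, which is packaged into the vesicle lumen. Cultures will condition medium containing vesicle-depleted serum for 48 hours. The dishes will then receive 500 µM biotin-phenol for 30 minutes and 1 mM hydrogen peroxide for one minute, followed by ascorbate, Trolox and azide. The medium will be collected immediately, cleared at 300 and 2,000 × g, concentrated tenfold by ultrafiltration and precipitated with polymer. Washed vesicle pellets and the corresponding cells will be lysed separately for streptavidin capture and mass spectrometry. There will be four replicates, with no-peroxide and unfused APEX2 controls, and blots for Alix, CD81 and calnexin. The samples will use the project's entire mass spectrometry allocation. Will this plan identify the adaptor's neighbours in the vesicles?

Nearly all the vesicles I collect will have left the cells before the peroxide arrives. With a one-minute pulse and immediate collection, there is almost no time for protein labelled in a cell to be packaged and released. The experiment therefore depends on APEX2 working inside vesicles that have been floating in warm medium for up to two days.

Can I rely on that reaction while the vesicles are dispersed through the dish? Membrane permeability suggests so, yet it has been found experimentally that such vesicles can remain undetectably labelled while the cells beneath them label well. Vesicles pelleted beforehand do label, so their time outside the cell need not have inactivated the enzyme. Nobody has separated the effect of dilution from interference by medium or cells, and I could not have predicted the failure from the chemistry. As written, my plan would probably spend the allocation on bead background.

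I will instead collect the medium before adding any reagent, clear it, concentrate it tenfold and precipitate the vesicles. Taking care not to dislodge the unlysed pellet, I will give it 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. I will quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse it, treating the cells separately.

Since the evidence for this approach is limited, I will blot a pilot pellet with streptavidin. My four replicates will follow once it shows a smear well above the no-peroxide control.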